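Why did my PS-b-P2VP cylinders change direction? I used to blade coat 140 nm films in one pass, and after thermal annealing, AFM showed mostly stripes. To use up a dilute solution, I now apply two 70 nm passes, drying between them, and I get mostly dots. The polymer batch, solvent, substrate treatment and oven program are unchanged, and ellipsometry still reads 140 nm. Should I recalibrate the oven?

Anneal a lone 70 nm coat and see how it orders, because that is your best starting point for predicting the stack.

Your thicknesses add, which suggests that the first coat survives. On heating, each coat may form domains before chains mix across the boundary, and those domains slow mixing further. Matching the total thickness therefore need not reproduce your old film.

If the thin coat gives upright cylinders, the working prediction is that both layers do likewise, line up and fuse. Test this by heating one-pass and two-pass 140 nm films side by side, which also takes the oven out of the question. Quench pieces below the glass transition at roughly 5, 60, 300 and 1200 seconds, and after your full program. A difference that lasts suggests kinetic trapping. Image cross-sections, since dots in AFM reveal nothing about the lower layer.

The evidence for this behavior is qualitative and comes from PS-b-PMMA on neutral substrates. Your blocks have different surface preferences, so run these controls before accepting the explanation.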